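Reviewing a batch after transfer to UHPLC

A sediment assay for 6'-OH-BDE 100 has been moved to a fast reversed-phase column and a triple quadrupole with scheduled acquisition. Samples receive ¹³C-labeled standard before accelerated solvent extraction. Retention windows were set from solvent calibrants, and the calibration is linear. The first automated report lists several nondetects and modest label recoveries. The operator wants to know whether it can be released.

Releasing it now could understate recovery and report contaminated samples as negative. Analyte and label both change into an unidentified OH-pentaBDE that runs slightly earlier, and the extraction drives this further than calibrants suggest. Automatic integration may skip that peak, and narrow scheduling may never record it.

**Diagnosis.** Inject an extracted matrix spike and a calibrant with wider windows. Look for the earlier peak in both channels and measure its offset.

**Remedy.** Cover both peaks, allowing for matrix shifts, and reinject any clipped runs. Position the integration from each injection's labeled trace. Require coelution and the confirmation transition for each native peak, checking the earlier position even if the parent is missing. Add parent and product areas within each channel, then divide the native total by the labeled total. Recalculate calibration, blanks, samples and recoveries from these totals.

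**Before release.** Flag product-only detections and investigate product shares that differ between channels. Matching response has not been demonstrated, and results can remain low by almost half, so include native matrix spike recoveries.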